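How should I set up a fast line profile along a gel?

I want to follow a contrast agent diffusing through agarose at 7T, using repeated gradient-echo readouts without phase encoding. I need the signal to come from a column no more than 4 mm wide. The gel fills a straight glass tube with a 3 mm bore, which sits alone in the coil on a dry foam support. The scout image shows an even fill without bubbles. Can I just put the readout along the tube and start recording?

Most people would align the readout with the tube, choose a slice containing the whole bore and switch phase encoding off. For your sample, that is correct.

Line width takes more work when a narrow column must be isolated from a larger object, such as a head. Without phase encoding, all the signal across the slice is added together, so the surroundings have to be suppressed. Thick vendor saturation slabs do that with soft edges, and can leave a column much wider than their displayed gap. People in that position must measure the profile while reducing the gap, sometimes into overlap, and accept some loss of the wanted signal.

Your only appreciable signal source is already 3 mm wide. Glass, air and dry foam contribute essentially nothing at ordinary echo times, so the bore sets the width. Slabs would have nothing to remove and could dim the gel.

Use the scout to align the readout, make its field of view longer than the gel column, and record your series.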